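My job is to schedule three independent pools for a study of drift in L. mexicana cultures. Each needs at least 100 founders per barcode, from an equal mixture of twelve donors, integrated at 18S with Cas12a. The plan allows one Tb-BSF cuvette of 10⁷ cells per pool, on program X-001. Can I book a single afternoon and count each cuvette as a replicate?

This is a pooled experiment using a routine method, so I should count founders. When too few are shared among many types, replicates differ from the outset, which I could mistake for drift.

Large libraries meet that problem in Tb-BSF, which is roughly 20-fold less efficient than the Lonza Basic Parasite Nucleofector kit. They need cutting plus the kit, with 10⁸ cells and 10 µg each of donor and crRNA template in 120 µL, to reach one transfectant per 70–100 cells.

But twelve barcodes require only 1,200 founders. At one per 1,400–2,000, my cuvette supplies at least 5,000, or over 400 each. I'll book one afternoon, pulse three Tb-BSF cuvettes, recover them separately as replicates, and add selection six hours later.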